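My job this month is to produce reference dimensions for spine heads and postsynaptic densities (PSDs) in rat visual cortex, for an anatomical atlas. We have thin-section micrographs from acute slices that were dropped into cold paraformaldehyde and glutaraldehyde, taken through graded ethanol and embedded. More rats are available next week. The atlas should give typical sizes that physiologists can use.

What catches my eye is the combination of immersion fixation and ethanol dehydration. A watery head can lose nearly half its volume along that route while the PSD keeps its size, perhaps because it is a protein scaffold. Raw values could therefore understate heads, and a correction based on overall slice shrinkage could be wrong for both.

My placeholders will be ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. These are thinly supported values for young mouse cortex, and labs disagree, so I need rat values before publishing.

I will divide each new animal's tissue between our protocol and prompt high-pressure freezing with freeze-substitution, keeping layer, resin and cutting orientation alike. With about 300 random profiles from each preparation, I can find the multiplier k on fixed head areas that minimizes χ² against the frozen distribution. Diameters then scale by √k and volumes by k^1.5, assuming equal shrinkage in all directions. PSD lengths get their own comparison. I will trust the head factor only if it fits small and large heads and agrees between rats.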